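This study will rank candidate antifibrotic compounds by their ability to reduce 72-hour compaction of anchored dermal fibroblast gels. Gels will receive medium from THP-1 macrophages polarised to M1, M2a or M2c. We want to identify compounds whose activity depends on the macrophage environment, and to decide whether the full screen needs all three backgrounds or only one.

Standard practice is to collect medium after washing out the polarising agents, which could lead us to merge backgrounds that differ. In a human monocytic line, subset effects on compaction are evident with 0–24-hour medium but are no longer clear with 24–48-hour medium.

A compound-free pilot will therefore estimate subset contrasts separately for both windows. It will include plain medium and each subset's agents held for 24 hours without cells, since LPS plus IFN-γ changes compaction directly. Otherwise, a compound that blocks carried-over stimulus could be credited with blocking macrophage signals. Serum will be identical across arms.

If late medium resolves the subsets, the screen will use it. If only early medium does, and the agent controls do not account for this, we will assay three batches and prepare agent-free cocktails at the mean factor concentrations. We will accept these if restoring the agents matches early medium better than agents alone do. Cocktails may leave M2a and M2c unresolved, in which case we will rank compounds on the M1 versus M2 contrast.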